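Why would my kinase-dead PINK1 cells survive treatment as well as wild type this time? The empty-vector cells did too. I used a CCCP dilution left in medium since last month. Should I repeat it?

Yes, repeat it with fresh CCCP. Most likely the month-old dilution had lost potency and none of the cells were really stressed. CCCP isn't dependable stored in medium, where it can react with thiols, bind serum proteins and be lost to plastic. The empty-vector cells are the giveaway: if they normally die and didn't, the challenge failed, and this run says nothing about the mutant.

Use a fresh or properly frozen DMSO stock at 10 to 50 mM, keep single-use aliquots at minus 20 degrees in the dark, and dilute into warm medium just before dosing. Use the dose that worked before, typically 10 to 20 micromolar, with half and double that alongside. Include matched DMSO controls and normalize each line to its own.

Before committing to the survival assay, compare old and fresh CCCP on spare wells loaded with about 20 nM TMRM or TMRE. Active drug should collapse the mitochondrial signal within 15 to 30 minutes. If only the fresh one does, you have your answer. During the repeat, also collect lysates at two to three hours and blot for phospho-Ser65 ubiquitin, which should rise with wild type but not with kinase-dead or empty vector, provided there is no endogenous PINK1.

If fresh drug depolarizes the cells but everything still survives, look at the culture conditions. Higher density or a change in serum can blunt the response, and high glucose lets cells get by on glycolysis, so match those and the exposure time to your last good run. If the vector cells show a strong phospho-ubiquitin signal in a supposed knockout background, suspect a mix-up and thaw an earlier vial.

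Should CCCP remain erratic, antimycin A plus oligomycin at around 1 micromolar each is a good alternative with fewer off-target effects, though you'll need to titrate it for survival. With either treatment, count live cells, because MTT and ATP readouts are directly distorted by mitochondrial poisons.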